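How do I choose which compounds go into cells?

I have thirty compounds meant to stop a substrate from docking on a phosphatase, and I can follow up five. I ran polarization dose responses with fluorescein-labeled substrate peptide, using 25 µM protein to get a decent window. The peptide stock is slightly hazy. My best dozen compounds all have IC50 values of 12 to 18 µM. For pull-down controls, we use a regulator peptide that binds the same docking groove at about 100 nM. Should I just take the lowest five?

Best answer: Taking those five could discard your strongest compound. With 25 µM protein, even excellent inhibitors need roughly half that concentration to occupy enough sites, so their IC50 values bunch together. The haze also suggests insoluble tracer.

Label the tighter regulator peptide instead. Check its solubility, measure its Kd, and lower protein to Kd plus half the tracer concentration. Keep your substrate peptide unlabeled, and require it to displace the new tracer. Then rerun the compounds, rank them by Ki from the full competitive equilibrium, and confirm your five by substrate pull-down.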